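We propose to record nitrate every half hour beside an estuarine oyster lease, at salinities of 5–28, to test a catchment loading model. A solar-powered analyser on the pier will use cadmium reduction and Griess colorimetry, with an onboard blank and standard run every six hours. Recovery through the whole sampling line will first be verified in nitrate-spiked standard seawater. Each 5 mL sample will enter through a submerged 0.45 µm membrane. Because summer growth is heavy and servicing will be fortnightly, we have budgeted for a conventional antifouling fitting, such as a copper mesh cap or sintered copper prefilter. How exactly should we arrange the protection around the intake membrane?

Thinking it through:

Varying salinity can affect cadmium reduction and the optical blank, but these effects are usually manageable with buffered chemistry. Column drift should be caught by the onboard standard. That standard probably bypasses the intake, however, so anything the antifouling fitting does to the sample would go unseen.

Copper deters growth because it corrodes, and it is also a reducing metal. A sintered prefilter holds a small volume against a very large metal surface for half an hour between samples. Corrosion can deplete oxygen in those pores, making reduction of nitrate or nitrite more plausible. Conversion to nitrite alone would leave the combined signal intact, but further reduction would remove it. Dissolved copper can also deposit on the cadmium and alter its performance, while corrosion solids can coat the membrane. With only 5 mL drawn, water that has stood inside a sinter or tight cap could make up much of each sample.

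The planned recovery test does not exclude this. A fresh fitting flushed with standard seawater may behave differently from an aged one standing in brackish water. A bias that changed with salinity would be particularly damaging, since it could resemble a catchment signal. Low readings are a credible risk, although their size is uncertain. Copper also accumulates in oysters, which gives another reason to avoid it beside a lease.

The preferred arrangement is therefore to omit the copper fitting. Mount the membrane facing sideways in a plastic holder, clear of the bed and below the lowest tide, inside a coarse, freely flushed plastic guard, and spend the antifouling budget on a mechanical wiper for that guard. Replace the membrane at each fortnightly visit. As precautions, flush the intake's dead volume to waste before each sample, and compare readings with a filtered grab sample before each cleaning to check that biofilm is not consuming nitrate.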